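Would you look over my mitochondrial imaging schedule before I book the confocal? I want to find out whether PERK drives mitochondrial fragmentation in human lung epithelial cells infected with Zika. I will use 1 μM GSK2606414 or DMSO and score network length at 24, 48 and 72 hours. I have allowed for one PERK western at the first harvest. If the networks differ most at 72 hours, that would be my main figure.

A late difference in this experiment comes from cells in which two stress sensors have changed. In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK at all three of your times and partially lowers IRE1α phosphorylation at the last two. Your single western would be too early and would probe only one sensor.

Pair every imaging session with a blot for PERK, phospho-IRE1α and total IRE1α. Include DMSO and mock-infected wells each time, and confirm viability. Lyse in 4% SDS, 125 mM Tris pH 6.8, containing protease and phosphatase inhibitors. Judge PERK by its mobility shift. Quantify IRE1α on low exposures as phosphorylated over total protein, relative to the same day's DMSO mock, and compare drug with vehicle in three independent repeats.

Assign a network change to PERK only where PERK is blocked and the IRE1α ratio holds, which should be at 24 hours. Expect both to be down at 72 hours. Keep that main figure, put the blots beside it, and caption it as mitochondrial morphology under a treatment that reduces both PERK and IRE1α phosphorylation.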